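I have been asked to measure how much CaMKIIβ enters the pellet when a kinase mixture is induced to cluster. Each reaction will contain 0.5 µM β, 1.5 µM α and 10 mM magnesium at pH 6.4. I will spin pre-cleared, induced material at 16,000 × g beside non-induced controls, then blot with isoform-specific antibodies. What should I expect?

Confusing the isoforms is no concern, given those antibodies. What makes me pause is using a setting meant for a strong responder to follow a weak one, which may never clear the threshold. Tumour cell stains validated on bright cells miss dim ones in that way.

For this to bite, β must be left in slowly sedimenting clusters. Alone, it probably forms just those, and takes 100,000 × g to detect clearly. But my tubes also hold 1.5 µM α, and at these concentrations β comes down at the ordinary force.

I therefore expect induction to increase pelleted β. I will keep 16,000 × g, calculate pellet/(pellet + supernatant) for both conditions, and report this as β's behaviour in the mixture.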